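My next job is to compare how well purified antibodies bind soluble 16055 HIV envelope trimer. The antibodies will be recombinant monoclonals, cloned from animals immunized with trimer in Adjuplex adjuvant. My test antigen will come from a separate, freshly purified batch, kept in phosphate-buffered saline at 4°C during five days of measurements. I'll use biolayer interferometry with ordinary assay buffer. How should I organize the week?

A binding signal reflects the condition of the trimer in the assay tube, so what counts is what that particular protein has been exposed to.

I know when this becomes a problem. At 37°C, 16055 trimers decline fairly quickly in either Adjuplex or ISCOMATRIX. Even heat-stable BG505 loses detectable apex and receptor-site binding within three days in about 20% Adjuplex, while lasting a week in warm saline. If I were holding such a mixture, I would follow it with antibodies and native gels and consider cross-linking.

In my job, though, the adjuvant belongs only to the animals' history. The antibodies are recombinant and the antigen is a separate batch, so neither brings any Adjuplex into the assay. In phosphate-buffered saline at 4°C, 16055 is fine for a week, which covers my five days. The ordinary procedure applies.

1. I'll keep the stock refrigerated and take out only what each day's run needs.
2. I'll load the antibodies onto capture sensors at similar levels and leave the trimer in solution, since coating it directly onto a plate would open it.
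3. I'll record a baseline in assay buffer, then association across the same trimer dilution series for every antibody, and then dissociation in buffer.
4. I'll subtract the usual reference signal and include our standard positive and negative antibodies.
5. I'll compare responses at matched concentrations and times, within the assay's linear range.

There is no reason to add an adjuvant stability series. Glutaraldehyde treatment would also be unhelpful, because it can reduce binding at the apex and elsewhere, changing the differences I want to measure. I'll book the instrument and work through the panel with untreated trimer.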